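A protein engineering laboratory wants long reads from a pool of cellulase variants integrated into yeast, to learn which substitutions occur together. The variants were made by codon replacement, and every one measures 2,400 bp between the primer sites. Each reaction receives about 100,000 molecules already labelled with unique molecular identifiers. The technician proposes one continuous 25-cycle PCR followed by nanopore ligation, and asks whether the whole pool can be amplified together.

A hasty prediction that short products will take over would assume a length difference that this pool lacks.

Start with N molecules of length L, multiplied by a gain g(L) each cycle. After n cycles there are N × g(L)^n copies. Length therefore distorts the ratio between two variants by

B = [g(L₁) / g(L₂)]^n.

This assumes constant gains, and it magnifies any error in guessing them. For scarce templates spanning roughly 0.7–10 kb, such guesses can greatly overstate the loss of long products. Four ten-cycle rounds, with bead purification and a third carried into fresh mix each time, can retain that range and yield a library.

Here L₁ = L₂ = 2,400 bp. The length-dependent gains cancel in every cycle, even as the reaction slows, so B = 1. Input is also ample for an ordinary reaction.

The technician should run the continuous PCR, confirm a single 2.4 kb band, and purify it. Library input follows from fmol ≈ 1,515 × ng / 2,400. Grouping reads by identifier and discarding chimeras then gives consensuses showing which substitutions are linked.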